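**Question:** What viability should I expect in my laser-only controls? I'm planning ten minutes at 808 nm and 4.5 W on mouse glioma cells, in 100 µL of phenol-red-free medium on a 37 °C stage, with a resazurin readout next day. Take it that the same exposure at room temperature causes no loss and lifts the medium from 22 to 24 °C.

**Best answer:** Your forecast depends on transferring a small average temperature rise to a higher baseline. Averages can conceal hot regions, which may do no harm until the whole system starts close to its limit.

The cells under your beam are probably such a region. Predicting 39 °C and full survival would therefore be too optimistic, and you could end up without a usable control.

Expect substantial loss, though I can't give a percentage. At 37 °C, the tolerated power can be three- to fivefold lower, and glioma cells can begin declining around 1.5 W, depending on the apparatus. Run a particle-free series on your stage at 0, 0.5, 1, 1.5, 2 and 2.5 W, keeping time on the heater equal. Add cell counts to the resazurin, and work below the first setting at which either falls.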